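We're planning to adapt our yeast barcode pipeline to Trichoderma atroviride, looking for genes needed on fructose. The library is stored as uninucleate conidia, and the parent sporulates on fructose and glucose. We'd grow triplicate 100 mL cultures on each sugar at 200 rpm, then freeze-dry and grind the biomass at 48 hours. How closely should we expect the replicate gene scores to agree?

That depends on something your yeast does for you unasked, which is to come apart after dividing. Free cells continually trade places, so a lineage's success is averaged over many independent lives. An organism that grows in one piece loses that averaging, and small random advantages at the outset may shape the whole harvest.

Your conidia will become branching, fusing hyphae, so barcode counts will probably say a good deal about which germlings were fortunate. Grinding will make the powder uniform, but can't undo unequal growth. Plan on a correlation of roughly 0.1. A few severe pathway defects may still appear, but much of the remaining list would be unlikely to repeat.

You can expect something closer to 0.6 if you grow the pool on agar and sequence the conidia that it produces. Neither number has been widely tested, and the reason for the gap isn't settled, so measure the correlation in a pilot.

Start from freshly collected conidia, setting some aside as your reference. Inoculate minimal agar containing 1% fructose, with an otherwise identical set containing 1% glucose. Give them about 84 hours at 28 °C, then gather and thoroughly mix the new conidia from each replicate. Mutants that are simply bad at making spores should drop on both media, so count a gene as fructose-specific only if it is clearly depleted against both the reference and the glucose plates.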